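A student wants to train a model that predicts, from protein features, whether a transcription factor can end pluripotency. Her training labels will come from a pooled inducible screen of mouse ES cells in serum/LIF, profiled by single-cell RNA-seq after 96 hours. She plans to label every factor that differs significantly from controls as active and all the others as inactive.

**Which labels are most suspect?** The inactive labels are. Powerful factors remodel expression in 12–24 hours, after which their cells proliferate slowly and die more often. By 96 hours, too few may remain to reach significance.

**How would that affect the model?** It would learn to associate some features of the strongest factors with inactivity.

**What should she do before training?** She should repeat the screen with a harvest at about 24 hours, label those hits active even if they later vanish, and mark factors with too few cells as unknown.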